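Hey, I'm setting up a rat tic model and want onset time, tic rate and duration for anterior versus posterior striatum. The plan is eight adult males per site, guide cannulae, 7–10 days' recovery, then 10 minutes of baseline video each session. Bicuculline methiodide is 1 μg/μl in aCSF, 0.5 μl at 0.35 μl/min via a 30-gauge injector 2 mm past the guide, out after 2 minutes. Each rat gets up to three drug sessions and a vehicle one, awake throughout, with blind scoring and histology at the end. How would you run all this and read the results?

Expect brief, repetitive contralateral jerks starting within minutes and lasting roughly an hour, mainly forelimb from anterior sites and more often hindlimb from posterior ones. Counterbalance the vehicle session, space sessions a few days apart and film until tics stop. Measure onset from infusion start, tics per minute and first-to-last-tic duration. Average within each rat with confirmed placement, then compare sites, reporting nonresponders separately.

Could the needle or fluid itself cause the movements? It would have to provoke sustained, stereotyped jerking, which half a microlitre of slowly infused aCSF is very unlikely to do, and your vehicle session reproduces both disturbances. With quiet baseline and vehicle recordings, you can attribute the tics to bicuculline.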